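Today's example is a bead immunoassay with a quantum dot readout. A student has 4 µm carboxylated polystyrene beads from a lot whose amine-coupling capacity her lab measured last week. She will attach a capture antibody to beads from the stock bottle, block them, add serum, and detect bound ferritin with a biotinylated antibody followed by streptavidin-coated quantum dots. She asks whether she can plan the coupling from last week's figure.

Yes, she can. Think about when quantum dots would make that figure misleading. If you load oleate-capped dots into carboxylated beads before conjugation, they tend to settle at the surface and apparently obstruct the groups you meant to use. A number obtained before loading then describes a different surface.

Now look at the order of her steps. Her dots arrive at the very end, as a detection label, when the antibody is already attached. During coupling, her beads are the same material that the lab measured last week. She has no reason to discount that capacity or to determine it again.

So she follows the ordinary procedure. She washes the beads into MES, activates them with EDC and sulfo-NHS, removes the excess reagents, and adds antibody in an amine-free buffer. Then she quenches, blocks and washes.

As with any protein, the antibody will occupy far fewer sites than a small amine would. She therefore tries a few antibody concentrations and keeps the one that gives the best ferritin signal over background.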